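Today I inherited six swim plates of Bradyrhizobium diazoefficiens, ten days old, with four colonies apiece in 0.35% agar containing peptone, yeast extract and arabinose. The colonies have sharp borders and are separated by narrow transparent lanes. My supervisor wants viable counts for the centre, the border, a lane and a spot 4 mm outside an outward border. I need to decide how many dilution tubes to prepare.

A quick estimate would put the outer spot near 10⁵ CFU/ml, and that could be 100 times too low. It would treat the border like barely cloudy broth and let density plunge exponentially from there. But hazy agar conceals cells, and swimmers seem to run ahead of the visible growth. I should prepare for about 10⁷ CFU/ml at that spot and 10⁸ in the lane.

That changes my tubes. At 10⁷, a 20 µl drop of the 10⁻² dilution would carry an uncountable 2,000 cells, whereas 10⁻⁴ would give about 20 colonies. I will cover 10⁻² through 10⁻⁶ for transparent samples and go to 10⁻⁸ for turbid ones.

Collecting the outermost sample first, I will put 100 µl of agar into 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and revortex. Triplicate drops need about five days. CFU/ml is then the mean count divided by 0.02 ml and by the total dilution, that first tube included.

My blank must be an uninoculated plate. Since these expectations come from only one strain, I will run one plate as a pilot.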